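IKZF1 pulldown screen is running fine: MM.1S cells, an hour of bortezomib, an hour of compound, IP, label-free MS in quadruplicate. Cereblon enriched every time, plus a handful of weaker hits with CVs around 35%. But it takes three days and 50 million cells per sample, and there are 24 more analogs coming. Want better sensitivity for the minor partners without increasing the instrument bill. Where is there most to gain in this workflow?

The biggest gain is probably in trapping the complex. Bortezomib saves IKZF1 from destruction, but it still gets ubiquitinated and pulled off the ligase. Try 1 µM MLN4924 (pevonedistat) for one to two hours before compound, which blocks cullin activation and tends to preserve the ternary complex. Keep the compound in the lysis buffer and washes too, since the complex can dissociate once it's diluted out. Any weak hits that are ubiquitin receptors or proteasome subunits will drop out, so retain bortezomib if those interest you.

Next is acquisition. If you're using DDA, switch to DIA, which usually gives fewer missing values and tighter CVs for weak proteins. An IP is simple enough for gradients of about 30 minutes on a recent instrument, so this could also cut the bill.

For handling, use magnetic beads in a plate, a one to two hour IP, quick washes and on-bead digestion, which should bring you under two days. Add Benzonase if you don't already, as it releases IKZF1 from chromatin and reduces DNA-bridged passengers. Three injections of one pooled digest will show where the variation lies: if those CVs are near 10 to 15%, work on the prep, and if they're near 35%, you're limited by signal or acquisition.

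Before the analogs arrive, compare the two inhibitors with your reference compound at 50 and 15 million cells, judging by the weak hits rather than cereblon. Proteasome inhibition can increase one partner's binding while reducing another's. That may not apply to IKZF1, but check with one inhibitor-free arm, harvested while a blot still shows most of the bait (try 15 to 30 minutes of compound). Then screen in triplicate with vehicle and reference in every batch, randomize the run order and normalize to IKZF1. That saves 24 analog injections, which you can spend on confirming the most interesting few.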